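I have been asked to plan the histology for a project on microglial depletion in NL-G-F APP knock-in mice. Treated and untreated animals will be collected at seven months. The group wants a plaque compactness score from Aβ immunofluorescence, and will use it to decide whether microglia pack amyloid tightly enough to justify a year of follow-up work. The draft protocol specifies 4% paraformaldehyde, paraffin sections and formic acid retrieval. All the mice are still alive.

The decision rests on plaque edges, so I need to change the fixative before collection. Paraformaldehyde (PFA) followed by formic acid can make these plaques look diffuse and smear Aβ38 around an Aβ42 core. Processing both groups alike won't rescue the score, because controls that already look loose could conceal real loosening. Bouin's fluid gives solid plaques, so my plan is as follows.

1. I will mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid must stay wet, since it is explosive when dry.
2. After PBS perfusion, each brain goes straight into the fluid for one day, starting with twenty tissue volumes at room temperature.
3. For a few mice in each group, I will put one hemisphere in PFA instead.
4. Processing will be 70%, 80% and 90% ethanol, three absolute ethanols and three xylenes, for an hour each. Then I will embed and cut at about 6 µm.
5. Dewaxed sections get four minutes in 98% formic acid. Citrate autoclaving would barely reveal Aβ42 in this line.
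6. I will stain for N-terminal Aβ and double-label Aβ38 and Aβ42. Aβ42 changes little with fixative, so alone it could falsely reassure me.
7. Before scoring, I will compare edges and Aβ38 between paired hemispheres at identical imaging settings, and check dense cores with thioflavin S on adjacent sections spared formic acid.

The treatment comparison will use the Bouin's tissue. Any feature that differs between halves of one brain cannot simply be credited to microglia. Support for this fixative effect is qualitative and its mechanism is unproven, so my paired hemispheres must show how much it matters for our score. If the follow-up needs RNA, I must reserve separate tissue, because acidic fixatives damage nucleic acids.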